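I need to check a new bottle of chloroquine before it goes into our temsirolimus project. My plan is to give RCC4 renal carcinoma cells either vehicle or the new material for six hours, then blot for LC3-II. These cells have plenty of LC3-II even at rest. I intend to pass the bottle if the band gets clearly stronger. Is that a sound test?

The only drug in these wells is chloroquine, a lysosome inhibitor. I would hesitate to demand a rise from an mTOR inhibitor, because fully active temsirolimus at 40 µM lowers LC3-II in RCC4 cells at 9–16 hours. But chloroquine blocks the destruction of LC3-II, and on its own it raises the signal even in renal carcinoma lines with high baselines. Whatever explains the temsirolimus effect, it has no bearing on this bottle. I'll run the blot as planned and require a clear increase over vehicle.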